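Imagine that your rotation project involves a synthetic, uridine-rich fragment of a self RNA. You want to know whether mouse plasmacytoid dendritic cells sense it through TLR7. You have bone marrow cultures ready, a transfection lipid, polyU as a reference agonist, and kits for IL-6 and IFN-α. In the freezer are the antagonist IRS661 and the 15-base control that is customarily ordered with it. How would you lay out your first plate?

First, replace that control with a scramble of IRS661, and make the scramble prove that it does nothing. The customary 15-mer can switch these cells on. At one micromolar, it can produce IL-6 and IFN-α with no agonist present, and it can push the IL-6 response to polyU higher. Yet interferon in the polyU wells may look perfectly normal. Check only there, and you could approve a control that flatters your antagonist.

So keep IRS661's twenty bases and full phosphorothioate backbone, but shuffle away the five-prime inhibitory motif without creating CpGs or strings of guanines. Use one micromolar of each oligo.

Now draw a grid. Your rows are vehicle, scramble and antagonist. Your columns are medium, lipid alone and each complexed RNA. Measure both cytokines in every square. Without RNA, the scramble must sit at baseline. With RNA, it must match vehicle, culture after culture. If it stimulates, replace it. If it inhibits, lower both oligo doses and retest.

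This warning rests on one laboratory's work, and the mechanism is unknown. Add a row for the 15-mer, and you can check it yourselves.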